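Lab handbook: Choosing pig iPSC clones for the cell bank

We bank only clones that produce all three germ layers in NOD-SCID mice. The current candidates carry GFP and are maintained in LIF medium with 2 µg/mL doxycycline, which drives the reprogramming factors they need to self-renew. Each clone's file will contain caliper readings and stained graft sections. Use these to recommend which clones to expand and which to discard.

1. Keep mice on doxycycline until each tumor approaches 10 mm, within humane limits. Established grafts can still need the transgenes, so brief induction followed by a month of withdrawal could leave too little tissue and condemn a useful clone.
2. To reach that size, inject 1.5 million cells subcutaneously and supply 2 mg/mL doxycycline in drinking water immediately. Allow about seven weeks. Use at least six mice per group, because perhaps half will develop tumors, and follow untreated controls equally long.
3. Change to plain water and measure daily. The diameter can halve within a week, costing nearly 90% of the volume.
4. Harvest after seven days, or sooner if the diameter halves or falls to 5 mm.
5. Add βIII-tubulin, smooth muscle actin and SOX17 staining to histology, since morphology can miss a lineage. Require GFP overlap to exclude mouse tissue.
6. Bank positive clones as capable of three-lineage differentiation, without claiming complete reprogramming.

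These timings rest on limited evidence, so check each clone's size curve before discarding it.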